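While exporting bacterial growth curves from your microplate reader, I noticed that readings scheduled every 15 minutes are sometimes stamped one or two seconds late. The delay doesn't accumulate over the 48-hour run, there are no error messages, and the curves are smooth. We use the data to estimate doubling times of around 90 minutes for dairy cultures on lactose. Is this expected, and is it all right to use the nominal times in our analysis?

Yes, occasional delays of a second or two are expected, and it is fine to use the nominal times. Plate movement, shaking and communication with the software can each take slightly different amounts of time from one cycle to the next. Because the delay doesn't accumulate, the reader is keeping to its schedule.

Two seconds is about 0.2% of one reading interval and less than 0.04% of a 90-minute doubling time. Any effect on your estimates will be far smaller than the usual variation between replicate wells.

Fit the natural log of blank-corrected OD against nominal time over the exponential phase, then divide 0.693 by the slope to get the doubling time. Keep the original timestamps with your raw export, but there is no need to correct or repeat any runs.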